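Equal breast tumour growth in the mammary fat pads of different mouse strains might suggest that host genetics is irrelevant. Under the skin, however, growth can differ widely, possibly because the fat pad's support is missing.

Similarly, a mutant of the force-sensing channel PIEZO1 can ignore a drug at rest, yet respond fully when its membrane is stretched. Each false negative comes from leaving out the challenge under which the effect shows.

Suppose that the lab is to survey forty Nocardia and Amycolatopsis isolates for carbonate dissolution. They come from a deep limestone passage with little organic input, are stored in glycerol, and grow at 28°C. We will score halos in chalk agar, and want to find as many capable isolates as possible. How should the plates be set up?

Routine media would spare these organisms their usual scarcity, and abilities tied to hardship might go uncounted. Sugared agar could be their fat pad or resting membrane. In cave Streptomyces, glucose suppresses clearing on minimal agar, for unknown reasons, but promotes it on dilute nutrient agar, so the base matters too. For other genera this is a suspicion, to be tested as follows.

1. Prepare minimal salts agar with 0.5 g/l asparagine, 2 g/l CaCO₃ and no sugar.
2. Prepare a matching batch with 5 g/l glucose.
3. Spot every isolate on both, and incubate for four weeks at 28°C with uninoculated controls.
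4. Score growth and clearing separately, counting a halo on either medium.
5. Compare the numbers clearing only without glucose and only with it. Suppression should make the first larger.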